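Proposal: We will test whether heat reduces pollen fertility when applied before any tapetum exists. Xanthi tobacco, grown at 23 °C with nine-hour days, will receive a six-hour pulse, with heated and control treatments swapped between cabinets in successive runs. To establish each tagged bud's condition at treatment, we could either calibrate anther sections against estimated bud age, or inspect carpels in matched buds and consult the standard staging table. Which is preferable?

Review: Cabinet effects would ordinarily be my first concern, but swapping the treatments deals with them.

The choice turns on whether one structure can report the timing of an event in another. It cannot do so if it keeps the same appearance before and after that event. A treatment timed by such a sign may arrive after the process that it was meant to precede.

Under the second option, open carpels would be taken to mean that the tapetum has yet to form. Some of the heated anthers would already have one. If damage to that layer reduced fertility, you would wrongly attribute the sensitivity to its precursors.

Please take the first option. In your conditions the inner tapetum is evident about three days after carpel initiation, and the tips do not fuse for roughly another two, whatever the table suggests. Section calibration buds and score the carpels and each tapetal layer separately, along with pistil length. On separate plants, measure corollas daily to find when successive flowers pass a reference length during exponential growth, and check that their growth rates are similar. Average these intervals by position, since they can double along a cyme, and count back from an older, measured flower to age each tagged bud. Ages will be uncertain by about a day, so apply the pulse comfortably before the earliest inner tapetum in your calibration.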